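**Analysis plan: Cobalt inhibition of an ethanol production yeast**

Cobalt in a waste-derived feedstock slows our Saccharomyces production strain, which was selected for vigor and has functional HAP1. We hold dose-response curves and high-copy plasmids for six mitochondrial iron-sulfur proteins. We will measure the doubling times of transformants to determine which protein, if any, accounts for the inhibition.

Screening only the vigorous strain would be customary, but robust cells can conceal overexpression rescue. We will first pilot ferredoxin in Hap1-defective BY4741 with and without restored HAP1, because this effect is known only for copper. At doses giving similar inhibition, we will compare ln(2)/doubling time against each host's empty vector, then screen wherever protection appears. Antioxidant mutants are excluded because they can abolish or invert protection. In the production strain, we will test weakened alleles at barely inhibitory cobalt levels. Failure to rescue there will not eliminate a candidate.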